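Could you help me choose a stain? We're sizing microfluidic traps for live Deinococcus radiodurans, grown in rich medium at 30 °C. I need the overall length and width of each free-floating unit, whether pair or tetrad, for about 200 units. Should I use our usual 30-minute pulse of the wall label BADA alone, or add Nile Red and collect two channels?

You'd be letting a label define an object's shape, so first ask whether it reaches every part you need. Anything that fails to incorporate a probe drops out of the picture, however substantial it is. With BADA in this species, that happens to the septa, for unknown reasons, and two sisters can pass for one cell. A cell count would come out low.

Your traps, though, only have to fit the outside of each unit, and the outer wall labels well. A pair has the same length and width whether or not you can see its partition.

Use BADA alone. Give exponential cells about 30 µM for 30 minutes, wash, image straight away, and measure across the green outlines.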